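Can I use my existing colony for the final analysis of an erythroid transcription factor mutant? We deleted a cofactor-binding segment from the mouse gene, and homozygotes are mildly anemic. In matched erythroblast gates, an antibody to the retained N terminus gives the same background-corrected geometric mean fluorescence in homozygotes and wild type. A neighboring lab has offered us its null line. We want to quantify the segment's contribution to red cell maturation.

Compare your homozygotes directly with wild-type littermates, using the colony you already have. Intercross heterozygotes, count cells at each erythroblast stage, and sort matching stages for any expression analysis. Treat each mouse as a replicate.

Crossing in a null allele becomes important when a deletion increases the amount of the factor, as can happen if the missing segment helps turn down its own gene. Twice or three times as much impaired protein can conceal part of a defect. Animals with one deletion allele and one null allele may then come closer to normal abundance and give a fairer estimate.

You have already made the measurement that decides this. Your corrected fluorescence is the same in both genotypes, with an epitope that the deletion spares and cells at equivalent stages. Your homozygotes thus match the controls in protein as well as copy number. Going down to one copy could mix the effect of too little factor with that of the missing segment.

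Report the mild anemia at face value, and repeat the stain if you make another allele.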